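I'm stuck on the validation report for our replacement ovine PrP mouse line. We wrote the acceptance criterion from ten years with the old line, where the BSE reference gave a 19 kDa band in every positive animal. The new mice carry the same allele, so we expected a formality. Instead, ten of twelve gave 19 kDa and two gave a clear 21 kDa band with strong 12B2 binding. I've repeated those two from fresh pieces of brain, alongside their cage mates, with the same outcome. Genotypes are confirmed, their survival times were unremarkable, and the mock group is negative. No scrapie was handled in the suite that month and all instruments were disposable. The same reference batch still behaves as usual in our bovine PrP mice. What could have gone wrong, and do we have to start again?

Probably nothing went wrong, and I wouldn't start again. BSE can give a scrapie-like 21 kDa band in a minority of mice in one ovine PrP line and only 19 kDa in another with the same allele, so your criterion doesn't carry over. Your repeats make a blotting error unlikely.

1. Most likely, the new line propagates BSE differently. Expression level or genetic background may be responsible, but neither is proven. Compare brain PrP levels in uninoculated mice of both lines, and check transgene copy number and zygosity in the two outliers, since routine genotyping may miss these.
2. The reference may contain a minor scrapie-like component, particularly if it was passaged in sheep. Bovine PrP mice favour BSE, so their normal result doesn't exclude this. Check its provenance and inoculate the new line with an independent BSE source. Recurrence with both points to the line, while recurrence with only the original suggests the batch, though a small group can miss a minority pattern.
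3. Contamination or misidentification is much less likely given your controls, but check the inoculation and necropsy records for anything those two shared.

Compare histology and PrP deposition in the two with their 19 kDa cage mates, and blot spleens if you kept them. A different pattern supports a real strain difference. If you need to know whether the 21 kDa type is stable and BSE persists beneath it, passage both outliers and one typical brain into the new line and bovine PrP mice, about six to eight per group, including the old line if available.

For now, report the criterion as not met, with all twelve animals included, and open a documented deviation. Don't loosen it retrospectively. Keep using the old line or bovine PrP mice while you prospectively validate a criterion for this line with BSE and scrapie references, counting 19 kDa, 21 kDa and mixed brains and allowing a 21 kDa minority for BSE.

For unknowns, pair individual blots with attack rates and survival times from one homogenate in ovine ARQ, ovine VRQ and bovine PrP mice. BSE tends to transmit least efficiently in VRQ mice, but confirm this with your references, as it may vary with isolate and titre. Scrapie can also give 19 kDa, so look for BSE's dominant diglycosylated band in bovine PrP mice. Exclude BSE only when transmission and blots both support scrapie.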